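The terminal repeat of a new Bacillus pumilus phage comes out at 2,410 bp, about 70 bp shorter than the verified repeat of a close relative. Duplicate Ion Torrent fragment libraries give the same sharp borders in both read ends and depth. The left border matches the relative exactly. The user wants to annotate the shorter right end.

Confirm the difference before annotating it. Terminal DNA missing from both libraries would shift read edges and coverage inward together, sometimes by roughly 75 bp at just one end. That size is thinly documented, so measure it yourself. Sanger-sequence virion DNA with outward primers 150–250 bp inside each repeat border, reading well beyond it. The terminus is the base before the untemplated A where the signal halves. Until both ends are confirmed, call them approximate and list 2,410 bp as a likely minimum.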